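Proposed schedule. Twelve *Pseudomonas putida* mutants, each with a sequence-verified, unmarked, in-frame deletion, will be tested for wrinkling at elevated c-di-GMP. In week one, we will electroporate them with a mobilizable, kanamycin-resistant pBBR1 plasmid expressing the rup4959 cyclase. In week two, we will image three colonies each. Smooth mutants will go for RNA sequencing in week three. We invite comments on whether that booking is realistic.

Review. Polar effects would ordinarily be my first query, but the in-frame deletions largely answer it. I am more concerned that the schedule goes straight from a missing response to an expensive explanation, without establishing that the stimulus was there. When the stimulus comes from introduced DNA, survival on antibiotic is weak evidence, because a construct can lose its activity and still confer resistance. A clone with a disabled cyclase would be listed as a wrinkling mutant. Its transcriptome would then reflect lower c-di-GMP, and the differences would be misattributed to the deletion.

The proposed delivery method invites this. Electroporation is reported to rearrange pBBR1 plasmids containing rup4959, whereas conjugation is not. The observation is qualitative, from one group, and unexplained, so we cannot estimate how many of the twelve might be affected.

Please give week one to triparental matings, using the *E. coli* donor and a pRK600 helper, with wild-type and empty-vector controls. Mate overnight on filters at 30°C, and select on kanamycin (25 µg/mL) with nitrofurantoin (100 µg/mL). In week two, streak at least 50 exconjugants per strain and score them at 48 hours. A few backgrounds split into distinct types, which three colonies could conceal.

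Then release the week-three booking and allow several weeks for the smooth strains. Each needs its plasmid recovered and compared with the original, followed by curing, a fresh mating and another 50 exconjugants. Book sequencing for those that stay smooth with an intact plasmid and wrinkle again when complemented.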